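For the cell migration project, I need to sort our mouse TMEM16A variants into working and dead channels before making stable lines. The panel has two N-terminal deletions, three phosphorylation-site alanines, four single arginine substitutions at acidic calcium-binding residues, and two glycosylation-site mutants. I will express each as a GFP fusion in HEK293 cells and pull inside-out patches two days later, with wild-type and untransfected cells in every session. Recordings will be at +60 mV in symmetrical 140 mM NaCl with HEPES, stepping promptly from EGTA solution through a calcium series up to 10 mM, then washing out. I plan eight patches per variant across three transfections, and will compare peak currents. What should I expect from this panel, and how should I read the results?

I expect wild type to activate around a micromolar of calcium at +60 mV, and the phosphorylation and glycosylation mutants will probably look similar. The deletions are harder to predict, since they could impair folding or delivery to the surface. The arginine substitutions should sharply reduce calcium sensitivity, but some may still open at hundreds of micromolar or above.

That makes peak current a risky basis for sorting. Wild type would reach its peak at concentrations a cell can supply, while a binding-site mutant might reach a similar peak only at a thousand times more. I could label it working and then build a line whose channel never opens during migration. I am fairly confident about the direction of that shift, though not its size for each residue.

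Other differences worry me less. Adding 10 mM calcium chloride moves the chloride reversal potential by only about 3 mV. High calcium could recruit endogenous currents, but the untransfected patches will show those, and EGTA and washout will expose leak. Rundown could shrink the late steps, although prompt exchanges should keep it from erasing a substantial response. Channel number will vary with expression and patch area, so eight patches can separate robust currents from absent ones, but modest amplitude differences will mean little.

Since I don't know the size of the shifts, some could lie beyond 10 mM altogether. What would then show that a flat trace came from a patch containing usable channels? GFP would not demonstrate opening, and more calcium would lean on the same broken site. The answer is an empirical one that I could not have reasoned out: TMEM16A calcium-site mutants, including arginine substitutions, tend to keep their response to millimolar cadmium even when calcium and strontium fail.

After each calcium series I will apply 10 mM CdCl₂ in the recording saline, leaving out EGTA because it binds cadmium. Untransfected patches will get the same step, and washout will help distinguish activation from leak.

I will call variants working if they respond like wild type at 1 to 10 µM calcium. Those opened only by high calcium or cadmium are calcium-impaired but able to conduct, although probably quiet in cells. If neither ion gives current, I will leave the variant unclassified.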